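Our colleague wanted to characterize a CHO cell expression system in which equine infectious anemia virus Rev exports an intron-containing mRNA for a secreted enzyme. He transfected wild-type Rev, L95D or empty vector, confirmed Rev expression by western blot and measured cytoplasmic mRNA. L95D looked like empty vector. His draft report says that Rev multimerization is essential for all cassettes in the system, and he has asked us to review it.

The experiment cannot support that statement. L95D damages nuclear localization along with self-association and is essentially inactive even on transcripts that tolerate weak multimerization. His blot does not show where the protein is.

He should append an SV40 nuclear localization signal to the C-terminus of full-length L95D. This partly repairs localization while leaving self-association defective, although small export losses remain ambiguous. E109K is an alternative that localizes normally, but its milder defect can miss dependence.

After checking the replacement in CHO cells by immunofluorescence and co-immunoprecipitation, he should confirm that it works on a short Rev-dependent transcript and is impaired on a long one. He should then measure nuclear, cytoplasmic and total RNA over a Rev dose series, keeping his wild-type and empty-vector controls for each transcript. Dependence is supported if the enzyme mRNA suffers clearly more than the short control.

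Finally, he should delete "all cassettes." Longer transcripts tend to depend more on multimerization, so the report should name the RNA tested, its response element and its length including retained introns.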